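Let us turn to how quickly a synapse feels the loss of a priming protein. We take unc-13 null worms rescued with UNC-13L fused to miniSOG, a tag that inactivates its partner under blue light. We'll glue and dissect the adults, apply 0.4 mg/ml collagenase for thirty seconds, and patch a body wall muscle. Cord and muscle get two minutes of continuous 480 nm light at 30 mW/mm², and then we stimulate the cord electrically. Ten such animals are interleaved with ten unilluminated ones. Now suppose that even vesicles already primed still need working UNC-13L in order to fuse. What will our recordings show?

The evoked current reports transmitter released within milliseconds of the stimulus, so the first response draws on vesicles that are already primed. If these still need UNC-13L, inactivating it should reduce that first response, without any stimulus train being needed to empty the pool.

The current also depends on excitable axons, calcium channels and muscle receptors, any of which might suffer photodamage. The dose is substantial, at 3.6 J/mm², but light alone would have to disable much of transmission to mimic the effect, which is unlikely beside the action of a photosensitizer attached to an essential release protein. Damage to immediate neighbours in the active zone is more plausible, and unilluminated animals cannot exclude it. It would deepen the predicted reduction, however, so it affects attribution rather than direction. Illuminated animals with untagged UNC-13L, with and without miniSOG on a nearby dispensable protein, would gauge it.

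A larger limitation appears on asking what would happen if primed vesicles did not need UNC-13L. These junctions release spontaneously at roughly tens of events per second, from a ready pool of perhaps hundreds of vesicles, and priming is also reversible. Even with release declining during illumination, two minutes could drain much of that pool once replenishment stopped. A pure priming block could therefore reduce the first response too.

Under the stated supposition, illuminated animals should show markedly smaller evoked currents from the very first stimulus, probably with fewer spontaneous events of roughly normal size. Some release should remain because inactivation is unlikely to be complete, while unilluminated animals should respond at rescued levels. This would support an ongoing need for UNC-13L over minutes. Assigning that need to a step after priming would additionally require showing that release fails faster than the pool turns over.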